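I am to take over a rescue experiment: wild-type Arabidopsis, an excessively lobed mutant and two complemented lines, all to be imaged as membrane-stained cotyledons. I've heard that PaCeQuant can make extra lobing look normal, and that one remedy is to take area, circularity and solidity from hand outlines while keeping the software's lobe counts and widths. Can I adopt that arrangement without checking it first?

Not as a correction I can trust. PaCeQuant does often give smaller, less lobed cells than tracing along a diagonal, and a more-lobed mutant can sit among wild type in its principal component plot. But that doesn't tell me which numbers are right. Maybe the program loses or fragments the big, wavy cells. Or maybe a diagonal overpicks big cells, or the borders get drawn differently, while the plot buries a small shift.

I need hand measurements anyway to claim rescue. I'll code the files, trace each in-focus cell touching a diagonal, and test circularity (4π × area / perimeter²) and solidity (area / convex hull area) one at a time. Rescue will require plant-level confidence intervals that exclude a meaningful departure from wild type.

To judge the software, I'll also trace all complete cells in a few images per genotype and pair them with its outlines, marking omissions, splits and altered borders. Should that expose faults, I'll try the mixed arrangement, accepting lobe counts and widths only from correctly outlined cells. The matching comes first.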